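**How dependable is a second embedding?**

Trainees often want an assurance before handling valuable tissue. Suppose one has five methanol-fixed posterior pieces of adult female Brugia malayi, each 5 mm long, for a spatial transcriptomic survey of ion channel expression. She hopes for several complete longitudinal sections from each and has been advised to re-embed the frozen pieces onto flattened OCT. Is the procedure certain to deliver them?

It is not certain to, but it is the right default. Re-embedding makes intact longitudinal sections of this material easier to obtain. Because that knowledge comes from routine bench work and not from recorded yields, no success rate can be quoted. The RNA integrity number is about the same afterward, so she need not trade RNA quality for better sections.

The alternative is to align the original block and trust that the worm runs parallel to its face. This can succeed, but complete sections can be hard to come by, most likely because a small inclination carries part of the worm outside each slice.

The procedure is to place the frozen piece on flattened OCT on the cryostat chuck, cover it with more OCT, freeze it and cut at 8 µm. Each piece provides fewer than 20 sections, complete or otherwise. Persistent tearing calls for comparing matched spares cut both ways, and for examining fixation and cutting temperature if both tear.

She should re-embed all five pieces and collect each complete section as it comes, leaving its OCT clear of the last.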